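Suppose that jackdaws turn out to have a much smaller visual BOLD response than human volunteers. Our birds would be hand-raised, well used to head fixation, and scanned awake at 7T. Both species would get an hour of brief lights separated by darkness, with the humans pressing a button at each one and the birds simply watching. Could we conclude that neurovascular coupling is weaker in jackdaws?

Best answer: Only one of your groups has something to do. Idle subjects tend to get drowsy, which probably lowers sensory responses, so a difference in state can pass for a difference in physiology. Here it would count against the birds, whose vessels might be perfectly responsive. Habituated pigeons doze under such conditions. For jackdaws that's a suspicion, which filming their eyes would test.

If they do, try the pigeon remedy, which needs no task: approved overnight water withdrawal, about 0.2 ml during each light, and free water afterward. Adapt the restriction and volume with your vet. Rigidly fixed pigeons drink with negligible head motion, but confirm that yours do. Manage reward activity by recording jaw movements and analysing the entopallium. Since your comparison needs a purely visual response, mix in light-only and water-only probes, with the eye camera running.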